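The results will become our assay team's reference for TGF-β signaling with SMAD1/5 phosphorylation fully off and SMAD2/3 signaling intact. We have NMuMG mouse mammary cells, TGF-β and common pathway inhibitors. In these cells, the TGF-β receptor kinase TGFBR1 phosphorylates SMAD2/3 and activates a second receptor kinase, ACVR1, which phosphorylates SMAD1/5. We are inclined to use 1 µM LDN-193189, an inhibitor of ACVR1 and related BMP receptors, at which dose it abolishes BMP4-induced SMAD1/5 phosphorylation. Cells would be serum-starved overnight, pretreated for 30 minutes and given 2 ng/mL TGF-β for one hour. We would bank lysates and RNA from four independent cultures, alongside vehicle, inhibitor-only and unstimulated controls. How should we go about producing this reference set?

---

The case for 1 µM rests on BMP4, which signals mainly through BMPR1A and BMPR1B. TGF-β reaches SMAD1/5 through ACVR1 activated by TGFBR1, so abolishing one response does not establish that the other is abolished. LDN-193189 competes with ATP, and the activity that remains depends on the kinase and how strongly it is driven. Residual phosphorylation is therefore a real risk for a reference labeled fully off.

Raising the dose looks like the answer, but the compound also reaches TGFBR1, which it begins to inhibit around the micromolar range. Even 1 µM could reduce SMAD2/3 phosphorylation, and effects on other kinases could carry into the RNA. There may be no dose that meets both requirements, and the planned controls would reveal that only after the material was banked.

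Because the two kinases act in series, I see another option. Slightly inhibiting TGFBR1 with SB-431542 would reduce ACVR1 activation, while a lower LDN-193189 dose would suppress what remains. If those steps passed half and a tenth of their signal, respectively, SMAD1/5 would receive about a twentieth. SMAD2/3 would face only the mild first block, and could stay near its plateau if receptor activity is in excess. That is plausible, but needs measuring.

BMPs carried over from serum or made by the cells worry me less. Overnight starvation lowers that input, LDN-193189 blocks it, and thirty minutes of pretreatment should allow basal phosphorylation to decay.

I would hold off banking and first run a small dose matrix under your exact TGF-β conditions, crossing LDN-193189 from zero to 1 µM with SB-431542 from zero to about 0.5 µM. Choose the lowest doses that leave phospho-SMAD1/5 at the inhibitor-only baseline while phospho-SMAD2 and phospho-SMAD3 match TGF-β alone. I think a low-dose combination is the better prospect, though I am only moderately sure. Then produce the four cultures, confirming both criteria in each, and withhold the reference label from any that fail.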